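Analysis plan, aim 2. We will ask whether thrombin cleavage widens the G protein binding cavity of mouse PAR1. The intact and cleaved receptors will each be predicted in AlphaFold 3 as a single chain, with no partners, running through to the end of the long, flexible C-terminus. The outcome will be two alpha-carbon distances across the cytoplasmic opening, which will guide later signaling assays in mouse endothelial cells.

We will locate the C-terminal tail before measuring anything. In partner-free human PAR1, AlphaFold 3 frequently puts that tail inside this cavity. Should the mouse receptor behave likewise, we would be scoring filled cavities as empty ones.

We will inspect about 25 models per form. If none has tail residues in the cavity, we will keep the tail and inspect the final set of 100 per form (20 seeds, five models each). Otherwise, we will first try rerunning the same seeds with the input ending after helix 8, the short helix following the last transmembrane segment. Erasing coordinates would leave every helix where it was. We will then compare width distributions, including the narrow fraction. A shift in either form means shortening both identically and reporting the shift.

A coauthor asks, "Can we count on that cut in mouse, and what if it goes wrong?"

It is workable in human PAR1, at residue 390, but needs confirming here. Helix 8 must stay folded, and a nearby endpoint must give similar widths. If either test fails, we will cut a few residues later and retest. If widths still depend on the endpoint, we will drop the ranking and let the assays decide.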